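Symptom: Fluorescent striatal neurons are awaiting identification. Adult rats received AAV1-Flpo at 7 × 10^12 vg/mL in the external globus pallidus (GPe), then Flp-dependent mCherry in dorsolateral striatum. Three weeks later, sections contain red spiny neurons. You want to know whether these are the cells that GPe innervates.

Dismissing them as retrograde labeling through the massive striatopallidal projection would probably be wrong, because this preparation appears to label mainly recipients. Experience elsewhere is mixed, so verify yours. Outline striosomes with mu-opioid receptor staining and calculate matrix/(matrix + striosome) per rat, counting equal adjacent areas within the reporter's spread. Do likewise for separately labeled GPe boutons, which favor matrix about fivefold, and for cells traced from GPe with FluoroGold, which split about evenly. A strong shift toward the boutons supports putative recipients, whereas matching FluoroGold suggests retrograde transport.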